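Deliver rup4959 plasmids by mating, and verify smooth colonies

In Pseudomonas putida, some pBBR1 plasmids carrying the diguanylate cyclase gene rup4959 under its own promoter reportedly turn up rearranged after electroporation, but not after conjugation. The intact plasmid makes wild-type colonies crinkly, and a single disabling codon change in the gene removes that effect. If you electroporate and read every smooth colony as a chromosomal mutant, you risk chasing a damaged plasmid.

Whether the rearrangements give smooth colonies is unproven. So is the idea that electroporation creates them, since it could instead favour defective variants already in the DNA or arising during outgrowth.

By default, use triparental mating, which needs a mobilizable plasmid and counterselection. This recipe is workable, though not proven better than electroporation. Mix 0.75 mL each of overnight cultures of the recipient, the E. coli donor and the E. coli pRK600 helper. Pellet, rinse and resuspend the cells in 50 µL of fresh LB. Incubate on a 0.45 µm filter overnight at 30°C, then resuspend in 10 mL of M9. Select on nitrofurantoin (100 µg/mL) plus gentamicin (50–100 µg/mL) or kanamycin (25 µg/mL), according to the plasmid's marker.

The rearrangement reportedly occurs with either marker in the KT2440 background, while smooth mutants given the plasmid by mating reportedly carry it intact. With other cyclases, backbones or hosts, verify the plasmid after either route.

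If you prefer electroporation, first introduce one verified stock into the wild type by both routes. Streak about 50 clones per route on selective LB agar and score after 48 hours at 30°C. Digest plasmid from smooth clones and a few crinkly ones beside the input DNA. If electroporation gives only crinkly clones with normal digests, use it and verify the clones you keep. Otherwise, stay with mating, rechecking the stock first if mated clones are also altered.

Whichever route you use, check each smooth candidate's plasmid by sequencing or digestion, although a digest can miss small changes. Cure the strain by growth without selection, screen for antibiotic-sensitive colonies, confirm plasmid loss by extraction, and reintroduce the plasmid by mating. Score streaks of the exconjugants on selective LB agar after 48 hours at 30°C; at least 50 is a workable number. Most mutants reproduce their phenotype, but a few split into two clone types even after mating, so one colony can mislead.

Pursue a chromosomal cause when smoothness persists with a fresh, intact plasmid. Then complement the mutation, and leave the gene assignment open if rescue is absent or ambiguous.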